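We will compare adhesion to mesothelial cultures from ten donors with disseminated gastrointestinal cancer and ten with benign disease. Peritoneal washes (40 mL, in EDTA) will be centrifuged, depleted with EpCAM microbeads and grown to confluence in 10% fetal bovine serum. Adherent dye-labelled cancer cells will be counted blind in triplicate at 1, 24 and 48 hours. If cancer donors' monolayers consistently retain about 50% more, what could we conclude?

Let's draw the two monolayers side by side and ask what could differ despite identical processing. Only the cancer washes start with tumour cells, and EpCAM beads will miss those expressing little EpCAM, so that contamination cannot cancel between groups. How much would we need? If contaminants covered 5% of the surface, they would have to retain eleven times as many cells as mesothelium to add 50% overall. At twice the retention, they would have to cover half the well. Primary gastrointestinal tumour cells usually establish poorly in ordinary serum medium, while mesothelial cells grow readily, so takeover on that scale across ten depleted samples is unlikely. Calretinin and cytokeratin staining, with CEA or claudin-4, would document the composition and reveal fibroblast overgrowth too.

Next we have culture history. The same 40 mL can yield different numbers of mesothelial cells, and sparse cultures need more divisions to reach confluence. That matters because senescent mesothelium is stickier. But a fourfold difference in yield costs only two extra doublings, and diseased peritoneum tends to shed more cells, which would, if anything, work against our result.

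Then we have the clock. By 24 and 48 hours, our counts include division and survival, so a monolayer that encourages growth could look more adhesive. Division cannot add 50% in one hour, though, so an excess already present then points to attachment.

We could conclude that mesothelial cultures from donors with disseminated cancer are more adhesive for these cancer cells than cultures from benign donors, by about 50%, with the one-hour counts as our cleanest evidence. This fits an altered mesothelial state that persists in culture. It remains an association, so we could not say whether that state preceded dissemination or resulted from the disease, its inflammation or its treatment.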